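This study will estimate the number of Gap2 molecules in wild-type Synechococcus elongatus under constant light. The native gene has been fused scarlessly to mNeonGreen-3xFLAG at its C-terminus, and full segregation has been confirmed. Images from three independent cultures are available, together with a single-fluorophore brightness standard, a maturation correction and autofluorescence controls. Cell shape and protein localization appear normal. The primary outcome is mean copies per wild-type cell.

Proteins carrying this tag in S. elongatus tend to accumulate to about half their untagged level, and Calvin cycle enzymes are not exempt. Even a perfectly calibrated count is therefore likely to underestimate our outcome.

We will convert background-subtracted, maturation-corrected fluorescence to fusion copies, then divide by r, the ratio of tagged to wild-type abundance. The initial estimate will use r = 0.5, doubling the count. Because support for this value is narrow, the stated uncertainty will cover both no loss and losses well beyond half.

For the final estimate, we will measure r in four tagged and four wild-type cultures grown in parallel. Whole-cell lysates will be compared by mass spectrometry using Gap2 peptides common to both strains. Intensities will be normalized to the bulk proteome, since members of the same complex may decline together.

A western blot will test for free fluorophore. Agreement with independent absolute counts from untagged cells will be judged by ratio, because correlation cannot detect a shared proportional shortfall.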